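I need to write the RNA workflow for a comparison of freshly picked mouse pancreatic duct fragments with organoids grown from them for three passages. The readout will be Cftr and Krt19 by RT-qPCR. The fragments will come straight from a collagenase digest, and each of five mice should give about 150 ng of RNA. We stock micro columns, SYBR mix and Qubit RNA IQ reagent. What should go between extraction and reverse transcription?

One arm is crude material and the other has been cleaned up by weeks of growth. It would be natural to try out a quality test on the plentiful, clean arm and then apply it to both. But a test that has only met good material has never shown that it can say no, and any damage it overlooks will land on one side of the comparison.

Fresh ducts will probably bring acinar cells and RNase with them, while the organoids should have very little. I might then conclude that culture boosts duct markers when it has simply made their RNA easier to recover intact.

That makes me wary of the reagent on our shelf. With neonatal pig islets, IQ can approve RNA that is severely fragmented and amplifies late, and harvests on days 0 and 1 must be presumed degraded, at an RNA integrity number (RIN) of about 2 to 3. For ducts this is a suspicion, which electrophoresis can resolve.

I will reserve 2 µl of each extract for a Bioanalyzer Pico chip, since a gel would consume too much. Both arms need similar RIN, with 7 as the target, and anything under 5 gets recollected. IQ calls for about 500 ng or more, so pairing it with RIN and reference-gene Ct would take extra, pooled duct preparations, deliberately including badly degraded ones. Until that shows IQ catching them, the trace decides which samples proceed.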